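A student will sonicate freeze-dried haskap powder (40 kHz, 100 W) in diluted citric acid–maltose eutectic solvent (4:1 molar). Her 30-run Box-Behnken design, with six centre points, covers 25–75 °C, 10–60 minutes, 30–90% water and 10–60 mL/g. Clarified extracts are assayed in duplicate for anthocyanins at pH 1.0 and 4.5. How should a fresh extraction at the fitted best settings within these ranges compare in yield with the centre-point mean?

The citric acid deserves the first look, because it follows the pigment into the cuvette. It could lower the pH 4.5 buffer, leave more anthocyanin coloured and make yield read low, particularly at 30% water. However, haskap extracts generally need diluting by tens to hundreds of times. At the centre point, roughly 2 M acid diluted fiftyfold gives 40 mM against the usual 0.4 M acetate, costing a few tenths of a pH unit and a few percent of signal. The bias could approach a tenth in the most acid-rich, pigment-poor extracts, enough to nudge the optimum but unlikely to reverse a substantial gain. Checking the pH of that diluted extract would settle it.

The maltose and acid also make the solvent viscous, damping cavitation and slowing diffusion, while long, hot sonication can degrade anthocyanins. Acidity protects the pigment, though, and these are real effects on recovery that the design measures. They should steer the fit towards wetter solvent and away from the longest, hottest treatments, provided she holds the bath at its set temperature.

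Finally, the fitted maximum benefits from some favourable noise and may lie at a corner that a Box-Behnken design never tests. That could erase the advantage if the surface were nearly flat or the centre already optimal. Across a sixfold range of solvent volume and 30–90% water, real differences should comfortably exceed the few percent of scatter expected among the six centre points.

A fresh extraction at the fitted best settings should therefore give more anthocyanin per gram than the centre-point mean at 50 °C, 35 minutes, 60% water and 35 mL/g. The gain will probably be moderate, perhaps 10–30% as a rough guess, and may fall slightly short of the model's prediction. I would expect the best settings to use more water and more solvent than the centre.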